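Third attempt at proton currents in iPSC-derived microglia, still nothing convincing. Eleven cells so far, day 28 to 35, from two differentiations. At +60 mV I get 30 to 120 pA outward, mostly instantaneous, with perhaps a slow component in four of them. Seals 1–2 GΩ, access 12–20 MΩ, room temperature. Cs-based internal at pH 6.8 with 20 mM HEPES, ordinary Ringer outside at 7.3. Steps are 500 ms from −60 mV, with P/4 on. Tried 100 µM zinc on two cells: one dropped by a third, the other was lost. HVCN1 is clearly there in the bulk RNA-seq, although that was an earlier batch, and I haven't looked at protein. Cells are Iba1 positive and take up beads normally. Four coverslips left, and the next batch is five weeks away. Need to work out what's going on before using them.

My best bet is that these conditions barely activate the channel. The gradient is only half a pH unit, 20 mM HEPES controls internal pH poorly, and 500 ms is short at room temperature. The instantaneous current is probably residual leak or chloride current, and one partial zinc response settles nothing. The other possibility is that these batches express little Hv1, which Iba1 and bead uptake wouldn't reveal.

Before using a coverslip, I'll make NMDG methanesulfonate solutions near 300 mOsm, with 100 mM MES and 1 mM EGTA at pH 6.0 inside, and 100 mM HEPES and 2 mM calcium at pH 7.5 outside. I'll test them on a positive control, such as neutrophils or THP-1 cells.

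On the first coverslip, I'll seal in Ringer, switch baths and allow five minutes of dialysis. Then I'll step from −80 mV up to +100 mV for 4 s every 20 s, with P/4 off because subpulses can activate the channel. A slowly rising current, reversible block by 100 µM zinc and tail reversal shifting about 50 mV at bath pH 6.5 would settle it. If the tails are tiny, leak can pull their apparent reversal toward zero, so I'll look instead for the activation threshold rising reversibly by about 40 mV with that pH change.

If five good cells show nothing, I'll try the second coverslip near 32 °C, using perforated patch with an ammonium gradient and 100 nM PMA. If that fails too, the third goes to HVCN1 qPCR, leaving one for staining or a repeat.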